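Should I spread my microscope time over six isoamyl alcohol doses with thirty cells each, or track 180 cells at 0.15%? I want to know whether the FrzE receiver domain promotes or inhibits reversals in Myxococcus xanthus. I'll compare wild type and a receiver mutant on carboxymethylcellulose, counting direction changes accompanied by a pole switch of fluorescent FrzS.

Best answer: Stick-slip movements are the usual worry, but requiring a pole switch already excludes them.

Look instead at the pairing of a strong input with the possible loss of a restraint. A system that flips back and forth needn't flip faster the harder it is driven. It may stall, and then resembles one receiving no signal.

Here 0.15% is the strong input, enough to bring wild type to its plateau, and the receiver is the restraint. At that dose your mutant will hardly reverse, and 180 cells would only make you more confident in wrongly calling the domain an activator.

Take the six doses, because this phenotype inverts. The mutant outpaces wild type up to about 0.075% and collapses above that, probably from too much signal. Try 0, 0.03, 0.06, 0.075, 0.1 and 0.15%, include a kinase null, and locate your own crossover. Then delete the amplifier FrzZ in the mutant and repeat the top dose. Expect moderate reversals to return, a rescue that signal shortage would not predict.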